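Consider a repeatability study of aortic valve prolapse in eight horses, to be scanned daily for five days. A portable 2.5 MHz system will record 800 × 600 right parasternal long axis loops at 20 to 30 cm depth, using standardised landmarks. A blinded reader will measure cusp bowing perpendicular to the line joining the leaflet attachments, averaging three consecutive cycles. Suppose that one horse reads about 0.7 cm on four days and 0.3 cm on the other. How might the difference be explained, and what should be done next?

Image resolution is worth checking first, because the valve occupies little of such a deep field. Spreading 20 to 30 cm over about 600 pixels gives roughly 0.3 to 0.5 mm per pixel, and axial resolution at 2.5 MHz is roughly 1 mm. The 4 mm discrepancy spans about eight to twelve pixels, so pixelation could blur the reading but is very unlikely to produce this change.

The imaging plane matters more. The cusps are curved pockets attached along a crown-shaped line, so slight rotation or tilt changes both the apparent bowing and the reference line. This could plausibly account for several millimetres despite standardised landmarks, and averaging three cycles cannot remove it because they share one probe position. A change in heart rate or arterial pressure could contribute, but the valve's structure is unlikely to change and recover within days.

The likeliest explanation is a different imaging plane on the odd day. The four matching readings make 0.7 cm the typical value, although a consistently oblique view can exaggerate prolapse. All five loops should be remeasured blind, comparing root alignment, diameter, frame timing and heart rate. The horse should then be rescanned with deliberate small probe adjustments and a short axis view. The 0.3 cm reading should stay in the repeatability analysis unless it fails predefined image criteria.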